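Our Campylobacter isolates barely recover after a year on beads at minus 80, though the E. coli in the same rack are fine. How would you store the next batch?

I'd switch to dense suspensions in Brucella broth with 15 to 20% glycerol. Campylobacter tolerates oxygen and warming much less well than E. coli, and drained beads offer little protection.

Harvest a whole blood agar plate after 24 to 48 hours of microaerobic growth, since older cultures recover poorly. Suspend it in 1 mL and freeze promptly at minus 80. Make two vials, keeping an untouched master at the back of the freezer, and scrape the working vial on dry ice without thawing it. Check recovery at one week and six months.

Rescue the old batch now by putting several beads onto fresh, moist, nonselective blood agar, incubated microaerobically at 37°C for up to five days. If that fails, try enrichment in Bolton broth without antibiotics.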